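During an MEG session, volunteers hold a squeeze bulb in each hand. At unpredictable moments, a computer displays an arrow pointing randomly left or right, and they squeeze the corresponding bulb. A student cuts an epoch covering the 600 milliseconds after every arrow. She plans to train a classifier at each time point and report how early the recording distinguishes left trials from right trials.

**1. How do these epochs come about?**

The computer picks a time and a direction, and the brain responds. Every arrow yields an epoch, whatever the brain was doing beforehand. Systematic differences between left and right epochs therefore follow from the arrow.

**2. When does an aligned decoding curve exaggerate how early information is available, and does that apply here?**

It can do so when epochs run backward from a self-timed action. Occasions when the same state led to nothing are dropped, and slow activity stretches the class difference into the past. That calls for regularly sampled windows and a null with matching dynamics. Her epochs follow an externally scheduled stimulus, so this selection is absent.

**3. How should she proceed?**

She should go ahead with her plan. She can align to the arrow, cross-validate the classifier at each time point and test it against permuted labels, correcting for the multiple time points. Causal filtering prevents later activity from leaking backward. She can then report when direction first becomes detectable after the arrow.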